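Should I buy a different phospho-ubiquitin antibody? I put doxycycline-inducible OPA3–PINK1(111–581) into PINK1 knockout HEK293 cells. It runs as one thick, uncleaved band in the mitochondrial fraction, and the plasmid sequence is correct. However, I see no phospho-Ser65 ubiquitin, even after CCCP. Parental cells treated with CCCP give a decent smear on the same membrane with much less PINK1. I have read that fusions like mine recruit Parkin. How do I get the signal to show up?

Best answer: Your parental lane shows that the antibody works. Plenty of uncleaved protein with no phospho-ubiquitin is what I would expect from this fusion. PINK1 probably has to engage the TOM import complex to activate, and OPA3 places it in the membrane by another route. Parkin recruitment might reflect high expression or feedback amplification of slight activity, so it does not promise a visible smear.

Start by changing the targeting. Wild type should respond to depolarization, as should 111–581 behind an HSP60, OTC or F1-ATPase beta presequence. Avoid using PINK1's own residues 1–34 on that fragment, since they allow import without activation.

Next, keep the whole stretch from Ile111 onward. Residues 111–135 are predicted to form a helix that rests against the C-terminal extension. Slightly shorter fusions can express normally and still fail, and substitutions such as C125G or Q126P impair TOM association and activation.

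Then induce wild type, D384A, your anchored fusion and HSP60–PINK1(111–581) at controlled levels in the knockout. The HSP60 construct matters most, because it separates the effect of the anchor from that of the truncation. Give vehicle or 10 µM CCCP, starting with three hours. OPA1 cleavage confirms depolarization, and basal PINK1 cleavage indicates import.

Finally, quantify mitochondrial PINK1, phospho-Ser228 PINK1 and phospho-Ser65 ubiquitin separately. Correct each for mitochondrial loading and set depolarized wild type to one. An active HSP60 fusion beside a silent OPA3 fusion implicates targeting. For an imported construct, losing only phospho-ubiquitin points to substrate recognition. Lower accumulation without either phosphorylation points to catalysis or the helix interface, and interface defects deplete the roughly 700 kDa PINK1–TOM band on blue native PAGE more than D384A does.

Support for the anchor explanation is limited, results elsewhere are mixed, and a blank blot cannot exclude weak activity. Check with a doxycycline titration, scoring both phosphorylation and Parkin recruitment.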